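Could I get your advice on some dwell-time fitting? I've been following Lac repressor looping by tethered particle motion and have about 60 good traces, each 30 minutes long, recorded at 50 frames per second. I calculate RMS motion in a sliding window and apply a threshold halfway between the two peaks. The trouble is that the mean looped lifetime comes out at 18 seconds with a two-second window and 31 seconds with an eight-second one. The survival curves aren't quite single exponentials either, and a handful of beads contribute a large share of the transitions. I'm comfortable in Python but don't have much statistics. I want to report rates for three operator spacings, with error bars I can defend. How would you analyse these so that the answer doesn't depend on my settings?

I'd drop the sliding window and fit a hidden Markov model to the unsmoothed positions. Your longer window misses brief unlooped visits and merges the loops on either side, inflating the lifetime. Even 18 seconds may be too long.

- Clean the traces first. Subtract drift, and exclude beads with asymmetric motion, abnormal unlooped amplitude or sticking, using the same rules for all spacings. Inspect the busiest beads, since noise crossing a shared threshold can mimic switching, but don't reject them for activity alone.

- Account for bead memory, because successive frames are correlated and an ordinary model mistakes that for switching. The easy route is to keep one frame every three or so position correlation times, often a few tenths of a second, and fit x and y as zero-mean Gaussians with state-dependent variance, using hmmlearn. If events are too brief for that, use an autoregressive model on all frames.

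- Start with two states, fitting each bead separately. Divide each switching probability by the time step to get a rate, which works when those probabilities are small.

- Bootstrap whole beads, since transitions from one bead aren't independent replicates. For each spacing, resample beads 1,000 times and report the median rates with 95% intervals. Show every bead, coloured by day, and count those that never loop.

- Test it by doubling the time step and by analysing simulated traces with known rates and realistic bead motion. Stable, correctly recovered rates are your defence.

For the curved survival plots, look at beads individually. Single exponentials with different slopes indicate bead variation, while curvature within beads suggests extra states, which is plausible because Lac repressor forms more than one loop geometry. Add a third state only if it predicts held-out data better.

If the model proves troublesome, keep thresholding with per-bead thresholds and a missed-event correction, and show that the corrected rates agree across windows.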